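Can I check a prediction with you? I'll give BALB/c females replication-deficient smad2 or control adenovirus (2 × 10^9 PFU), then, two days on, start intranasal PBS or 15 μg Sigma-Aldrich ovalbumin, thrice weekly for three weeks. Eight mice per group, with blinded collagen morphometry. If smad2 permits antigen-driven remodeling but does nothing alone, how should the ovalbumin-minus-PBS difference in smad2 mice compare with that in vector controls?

Standard commercial ovalbumin carries endotoxin, which your PBS mice won't receive. At 15 μg, that is roughly nanograms to tens of nanograms per dose, depending on the lot. This could help sensitise the airway, but it is well below the microgram doses usually used to drive remodeling with LPS alone. Both ovalbumin groups get the same material, so it could only account for a gap between them if smad2 turned that small exposure into a fibrotic stimulus. That would bear on which ingredient is responsible, but it wouldn't reverse the comparison you're predicting.

So the ovalbumin-minus-PBS difference should be larger in the smad2 mice. Inhaled ovalbumin without prior sensitisation tends to produce tolerance, so I'd expect little or no extra collagen in the vector controls. If smad2 does nothing alone, both PBS groups should sit near that same baseline, leaving only smad2 plus ovalbumin with raised peribronchial collagen. Test this as the vector-by-ovalbumin interaction in a two-way ANOVA, using one value per mouse, and report the difference between the two differences with its confidence interval.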